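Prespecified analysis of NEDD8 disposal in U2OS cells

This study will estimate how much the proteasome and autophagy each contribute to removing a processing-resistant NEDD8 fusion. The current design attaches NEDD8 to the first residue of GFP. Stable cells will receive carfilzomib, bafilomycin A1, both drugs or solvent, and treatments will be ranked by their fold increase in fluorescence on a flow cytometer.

Before any ranking, the design will gain an eight-residue spacer to recover fluorescence while retaining rapid turnover. Direct attachment yields a largely nonfluorescent protein in mammalian cells, so cytometry would register little of the stabilization. Since the remedy may not transfer between hosts, U2OS samples with and without MLN7243 will be split between flow and blotting. We will divide the rise in mean fluorescence by the rise in fusion band intensity, rejecting any construct severalfold dimmer than an established destabilized GFP on that blot. Treatments that leave fluorescence unchanged will also be blotted.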